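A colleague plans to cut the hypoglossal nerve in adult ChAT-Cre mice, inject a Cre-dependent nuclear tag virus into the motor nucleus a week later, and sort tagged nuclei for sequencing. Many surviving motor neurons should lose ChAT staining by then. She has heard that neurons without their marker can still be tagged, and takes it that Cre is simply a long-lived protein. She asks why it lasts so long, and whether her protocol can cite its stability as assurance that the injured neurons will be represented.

Sequencing on that assurance could produce an injury profile drawn mostly from the least affected neurons, if the others have lost Cre.

The effect she recalls is real. Prenatal valproate or poly(I:C) leaves extra neurons in neonatal prefrontal cortex that lack parvalbumin or cholecystokinin but contain Cre, giving a virus access. Its explanation is less secure. Cre could survive after transcription ends, or a marker gene with delayed onset could be active enough to supply Cre alone. She should not cite stability as established, and neither account guarantees Cre in injured adult motor neurons.

One week after surgery, she should stain about three injured and three sham mice for Cre protein, paired with ChAT protein and separately with its transcript. If Cre counts fall, she should tag before injury. If they stay level while the ChAT-negative fraction climbs, she should pilot the virus and check leak in Cre-negative mice. She should then sort on the tag alone and retain the ChAT-negative nuclei, assigning only their excess over shams to injury.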